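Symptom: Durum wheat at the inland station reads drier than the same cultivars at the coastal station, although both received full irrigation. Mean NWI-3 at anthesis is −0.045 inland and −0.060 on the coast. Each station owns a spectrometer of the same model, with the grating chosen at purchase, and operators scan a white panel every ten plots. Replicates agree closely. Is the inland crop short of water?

Scan the same wet and dry plots with both spectrometers simultaneously before interpreting this gap. Different gratings or mirrors can shift 970 nm indices despite white referencing, and close replicates cannot expose the shift.

Match height, field of view, panel and smoothing. Plot each difference, coastal unit minus inland unit, against the pair's mean. If there is no trend, add the average difference to the inland values. Otherwise, convert them by Deming regression. Verify on reserved plots, and accept only a station gap exceeding the combined calibration and sampling uncertainty.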